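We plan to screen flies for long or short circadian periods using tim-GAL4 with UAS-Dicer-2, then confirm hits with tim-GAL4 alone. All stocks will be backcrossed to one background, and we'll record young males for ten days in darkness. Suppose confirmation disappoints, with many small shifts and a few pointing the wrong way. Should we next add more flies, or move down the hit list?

Stray background variants would be most people's first concern, but your backcrossing largely removes them.

Notice instead that confirmation takes away a silencing enhancer. That may change both the severity of depletion and the set of cells effectively depleted, and either might send a two-way trait in the opposite direction. Without extra Dicer-2, some clock neurons could escape knockdown, so a wrong-way shift might be a real phenotype that you'd abandon by moving on.

Enhanced RNAi need not simply magnify the ordinary result. In worms, many hits fade without it while a few reverse, for reasons not yet demonstrated. To learn whether flies do likewise, rerun both genotypes in one incubator with their own controls and two-sided tests. Add flies for the small, unresolved shifts, but set apart lines whose intervals repeatedly fall on opposite sides of zero. For those, try a weaker hairpin with Dicer-2 present. Reproducing the driver-alone direction would favour depth. Otherwise, compare drivers restricted to different groups of clock neurons.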